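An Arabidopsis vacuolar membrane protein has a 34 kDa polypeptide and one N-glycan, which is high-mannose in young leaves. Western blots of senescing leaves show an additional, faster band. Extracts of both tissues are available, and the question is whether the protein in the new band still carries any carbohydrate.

Start from what each band contains. For a polypeptide of mass M, the young-leaf protein weighs M plus the glycan. Endo H leaves one GlcNAc, giving M + 203 Da. PNGase F removes everything and converts asparagine to aspartate, giving M + 1 Da.

By mass alone, the products differ by 0.2/34, or 0.6%, which suggests co-migration. However, migration also depends on charge, shape and bound SDS, so the Endo H product can run visibly higher. Evidence for this is sparse, and the gap cannot be calculated, so it must be checked.

It follows that the two digests are the standards for one sugar and none. Digest young-leaf extract completely with each enzyme, and run thin, matched bands in neighbouring lanes, with the senescent sample beside the PNGase F lane.

If the standards separate reproducibly, matching the lower one supports complete deglycosylation, and running higher suggests residual sugar. Otherwise, position cannot decide. Resistance of the unknown to PNGase F cannot decide either, because single GlcNAc stubs and plant core α1,3-fucosylated glycans both resist it.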